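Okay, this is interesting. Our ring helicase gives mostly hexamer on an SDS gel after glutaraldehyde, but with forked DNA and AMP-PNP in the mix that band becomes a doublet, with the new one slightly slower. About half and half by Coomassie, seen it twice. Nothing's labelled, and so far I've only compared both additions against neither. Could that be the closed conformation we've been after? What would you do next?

It could be, but first rule out hexamer with the fork still attached. Some glutaraldehyde-fixed oligomers retain short DNA in SDS, and if your ring does, that could give the small shift. A conformation with different crosslinks is the other good candidate, and adding both ligands together can't separate them.

Next, fix four reactions side by side: neither addition, AMP-PNP only, fork only and both. Keep magnesium constant and use a 3 to 8% Tris-acetate gel to spread the doublet. Rinse out the SDS and stain with SYBR Gold, then Coomassie. DNA in just the upper band, with none at that position in unfixed or protein-free controls, would identify it as a DNA complex. A fluorescent fork is worth ordering, since a negative stain result is less convincing.

If AMP-PNP alone produces the band, a nucleotide-driven conformation becomes much more plausible. If it needs both, that remains ambiguous, because AMP-PNP often tightens DNA binding. In that case, try a fork with a longer duplex, and separately treat a fixed, quenched sample with Benzonase before adding SDS. A band that moves with fork size or collapses after digestion points to retained DNA, although the ring may protect some of it.

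A DNA-bound hexamer could still be closed, so this may be just the sample you want. To establish closure, use cryo-EM or FRET across the gate, with limited proteolysis as a cheaper first check for conformational change.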